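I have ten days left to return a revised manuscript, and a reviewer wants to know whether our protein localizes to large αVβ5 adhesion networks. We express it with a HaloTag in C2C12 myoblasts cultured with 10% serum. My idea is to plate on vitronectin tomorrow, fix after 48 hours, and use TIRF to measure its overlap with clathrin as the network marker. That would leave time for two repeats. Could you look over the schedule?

Your schedule can work if you switch to fibrillar collagen I. Waiting for large networks on vitronectin could consume all ten days, whereas collagen usually needs one to three. Coat chilled coverslips very thinly with ice-cold, neutralized collagen, warm them to 37 °C for half an hour, and seed while wet. Keep a vitronectin coverslip alongside, as these timings are only loosely established. At 48–72 hours, score your protein within a mask of αV plus stonin1. Report clathrin overlap separately, because a protein could fill the largely clathrin-free network yet barely overlap plaques.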